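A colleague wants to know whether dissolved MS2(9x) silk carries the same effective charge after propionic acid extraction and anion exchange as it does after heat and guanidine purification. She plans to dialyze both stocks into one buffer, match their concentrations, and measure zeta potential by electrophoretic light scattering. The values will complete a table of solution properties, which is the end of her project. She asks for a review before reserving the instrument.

A zeta potential reading arises when an electric field moves charged material through a liquid. The instrument measures that motion from scattered light and converts the mobility into a potential. The value therefore describes the material in the state and buffer in which it is measured.

That becomes a problem when a reading on dissolved silk is used to predict spheres. Acid-purified MS2(9x) can be the less negative stock in solution and still yield the more negative spheres, with higher doxorubicin uptake. Her project, however, makes no spheres and asks only about the dissolved protein. Changes during assembly cannot affect her answer, so solution zeta potential is the right measurement.

She should proceed in the ordinary way.

1. Dialyze both stocks against the same batch of dilute buffer, such as 10 mM Tris at pH 7.5, with enough changes to clear residual acid and salts.

2. Spin out any aggregates, which would otherwise dominate the scattering.

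3. Measure protein concentration and match the samples by diluting with the final dialysis buffer. Keep them concentrated enough to give a signal well above that of buffer alone.

4. Confirm that pH and conductivity agree, because both acidity and ionic strength influence the reading.

5. Verify the instrument with a zeta potential standard, then measure several fresh aliquots of each stock at one temperature. Use a modest voltage to limit heating, and apply the same conversion model throughout.

6. Report the mean and spread for each stock, together with its purification route, buffer, concentration and temperature. Label the values as belonging to soluble silk.

The plan answers the question she is asking, and she should reserve the instrument.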